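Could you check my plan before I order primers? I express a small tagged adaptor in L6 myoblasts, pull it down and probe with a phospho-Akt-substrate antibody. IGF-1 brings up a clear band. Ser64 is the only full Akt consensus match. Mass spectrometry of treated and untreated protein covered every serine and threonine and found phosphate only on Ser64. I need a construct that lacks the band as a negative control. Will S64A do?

Yes, S64A should do. A band survives a single substitution when other phosphorylated sites have upstream basic residues, because this antibody also accepts partial motif matches. Your mapping covered every candidate residue and found only Ser64 phosphorylated, so there is no second site to supply the signal and no reason to build combined mutants.

Make S64A and blot it beside wild type, with and without IGF-1. Divide each phospho-signal by the tag signal to account for recovery. Expect the induced band to fall to background in the mutant.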